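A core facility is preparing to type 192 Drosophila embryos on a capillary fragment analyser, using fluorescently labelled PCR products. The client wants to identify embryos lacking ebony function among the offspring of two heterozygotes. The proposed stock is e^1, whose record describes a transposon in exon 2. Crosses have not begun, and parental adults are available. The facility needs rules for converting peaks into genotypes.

A hasty peak table could report every embryo as wild type, or contain no homozygous mutants. The reason follows from how peaks arise.

Each chromosome contributes a product whose length is the span between the primers. Let the normal span be L. The annotation predicts that e^1 contributes a much longer product or none, but e^1 stocks can contribute approximately L. All three genotypes then look alike. Since half the embryos are heterozygous and a quarter homozygous mutant, three quarters are miscalled.

Suppose a transposon primer adds a junction peak, J. Heterozygotes give L and J, but so do homozygotes, because their chromosomes still supply L. Precise sizing cannot fix this.

The assay therefore needs a confirmed difference between alleles. A deletion of length D provides one, giving L, L − D, or both.

1. Settle the allele before crossing. For simple loss of function, take e^11, where D is about 500 bp.
2. Compare overlapping amplicons across ebony in homozygous mutant and normal adults. Sequence the shortened product to locate the breakpoints.
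3. Place primers outside both breakpoints. With L = 750 bp, expect a mutant peak near 250 bp. Use a size standard covering both.
4. Confirm both peaks in known heterozygous single embryos, because the shorter product can dominate. Then check that intercross calls approach 1:2:1.
5. Verify the loss by western blot if needed. Ebony protein is undetectable in e^11, although its mRNA is elevated.
6. Outcross to the control background for about six generations, and confirm key phenotypes independently, since alleles can behave differently.

Evidence on e^1 is mixed across labs, and stocks may differ. If the client requires it, run dark homozygous adults first. A peak at L rules out this assay without showing that the allele is functional. In that case, sequence both parental stocks for a tightly linked polymorphism and validate it on known genotypes.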